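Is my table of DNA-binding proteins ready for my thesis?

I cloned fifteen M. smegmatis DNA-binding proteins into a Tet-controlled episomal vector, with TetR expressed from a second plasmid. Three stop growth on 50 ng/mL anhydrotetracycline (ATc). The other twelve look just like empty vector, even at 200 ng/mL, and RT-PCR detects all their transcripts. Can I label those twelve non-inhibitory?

Best answer: First put all fifteen into cells that have no TetR. The repressor can keep restricting expression at high ATc, so a protein may never reach its inhibitory threshold. Weakening TetR expression does not guarantee a fix, and transcripts don't establish protein abundance.

Electroporate equal DNA amounts into one competent batch, alongside empty vector, a known inhibitor and a no-DNA control. Confirm that the same preps transform your TetR strain normally without ATc. From selective dilution plates, calculate this for each host:

Relative efficiency = construct colonies per µg ÷ empty-vector colonies per µg.

Without TetR, inhibitors tend to land around 0.001 or lower, while 0.1 is unconvincing. Try 0.01 as the boundary, then refine it with independent repeats, since support for these values is narrow.

A reproducible positive in either assay counts. Flag any found only without TetR. Genes that transform and grow normally there, and pass induction too, are "non-inhibitory at the expression achieved." Sequence their promoters and inserts from those transformants. For important negatives, compare tagged protein with a known inhibitor by Western blot.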